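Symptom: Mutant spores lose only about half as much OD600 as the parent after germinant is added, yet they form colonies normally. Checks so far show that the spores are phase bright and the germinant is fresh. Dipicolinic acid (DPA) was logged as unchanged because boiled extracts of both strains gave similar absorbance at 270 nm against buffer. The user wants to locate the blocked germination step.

Action: Recheck DPA first, because spores lacking it can lose less turbidity even when they germinate. Other ultraviolet absorbers can make their extracts look normal, with or without boiling.

Divide every preparation equally. Give one half an hour of boiling and the other an hour at 37°C, spin, and subtract the unboiled A270 from the boiled. A high starting value that barely rises suggests background or leakage. Confirm on both supernatants by terbium fluorescence (excitation 270 nm, emission 545 nm) with DPA standards. Interpret the germination curves once DPA content is established.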